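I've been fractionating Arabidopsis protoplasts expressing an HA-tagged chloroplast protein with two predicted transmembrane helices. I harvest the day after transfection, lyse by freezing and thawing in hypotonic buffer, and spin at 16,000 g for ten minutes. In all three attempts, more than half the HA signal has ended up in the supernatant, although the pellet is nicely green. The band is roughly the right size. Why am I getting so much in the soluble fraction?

Most likely your spin is leaving small membrane vesicles in the supernatant. Ten minutes at 16,000 g pellets thylakoids, but much of the envelope stays up, especially after freezing and thawing. Envelopes lack chlorophyll, so a green pellet says nothing about their recovery.

Spin that supernatant at 100,000 g for an hour at 4 °C and load equal proportions of each fraction. Probe for an envelope marker such as Tic110 or Toc75, plus LHCII for thylakoids and RbcL for stroma. The pellet may be almost invisible, so mark the tube. If HA now pellets, treat it with 0.1 M sodium carbonate for 30 minutes on ice and spin again to test integration.

If it stays soluble, overexpression may be outrunning import or insertion. Try a quarter of the DNA and harvest at 8 to 12 hours. Overnight darkness can also leave an imported thylakoid protein waiting in the stroma. This may not apply to yours, so if you incubate in the dark, keep half the cells under growth lights for the same 12 hours and see whether HA shifts into the green pellet. Run a longer gel as well, because “roughly the right size” could hide an uncleaved transit peptide or a small truncation. Heat samples at 37 °C, since boiling can aggregate membrane protein and understate the pellet signal.

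If mature protein remains soluble even at low expression and in light, the predicted helices may not span a membrane. Confirm that by isolating intact chloroplasts on Percoll, lysing them osmotically without freezing, and separating stroma, envelope and thylakoids on a sucrose step gradient.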